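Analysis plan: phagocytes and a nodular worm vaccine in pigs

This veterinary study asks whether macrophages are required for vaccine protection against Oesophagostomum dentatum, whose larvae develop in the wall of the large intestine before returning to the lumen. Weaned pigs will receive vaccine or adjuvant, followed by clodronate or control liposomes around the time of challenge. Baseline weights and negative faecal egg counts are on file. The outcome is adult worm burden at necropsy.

**Rationale.** A depletion-by-vaccine interaction requires four surviving groups. Mice with impaired monocytes or macrophages can die with intestinal bleeding as Heligmosomoides larvae leave the gut wall, and clodronate can cost more than half of even a vaccinated group. The evidence is sparse and may not extend to pigs, so we will check before committing the main cohort.

**Pilot.** A few depleted pigs will be studied in each of three conditions: unvaccinated and challenged, vaccinated and challenged, and uninfected. The last will reveal harm from clodronate alone. Humane endpoints will be set with the veterinarian beforehand. Weight, pallor, posture and faecal blood will be followed closely throughout this parasite's own emergence period, and casualties will be examined for haemorrhage.

**Early sampling.** If the pilot produces losses, pigs from affected groups and matched comparators will be necropsied before emergence. These samples will describe larval establishment and cell recruitment, and will support no claim about expulsion. Any reduced challenge dose will be piloted separately and applied to all groups.

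**Primary comparison.** We will estimate the difference in adult burden between vaccinated depleted and vaccinated undepleted pigs, with a 95% confidence interval. Undepleted adjuvant pigs will verify the challenge. Neither assessment needs the depleted adjuvant group.

**Secondary analyses.** Protection will be 1 − (vaccinated mean / control mean), with any use of undepleted controls as the denominator declared. The interaction will be tested only if every group is nearly complete.

**Losses.** Survival will accompany each burden estimate. A lost group will be listed as unavailable and never assigned zero worms. Estimates from a few survivors, vaccinated ones included, will be flagged as possibly biased.

**Interpretation.** We will measure intestinal macrophage depletion and inspect nodules for live worms before claiming clearance without these cells. Effects on survival will be reported separately from effects on immunity.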